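Dear colleague,

Have you noticed how often organisms prove sturdier outside our test systems? A wheat line can keep bunt fungus at bay on a farm, yet be condemned as susceptible after weeks of artificial cold and a spell under glass. The cold probably compromises its defences.

Staphylococci offer a second example. Targocil, which obstructs export of a wall polymer, arrests them in broth, while in serum a great excess may not stop the polymer piling up. No one knows why, so the cases share only a pattern.

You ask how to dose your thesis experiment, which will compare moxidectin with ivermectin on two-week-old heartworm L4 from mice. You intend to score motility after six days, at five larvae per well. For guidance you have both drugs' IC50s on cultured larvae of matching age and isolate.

Those guides come from an unnatural upbringing, which tends to exaggerate susceptibility. Your cultured worms resemble the glasshouse wheat, and following them could make both drugs look inert.

For moxidectin, host rearing moves the IC50 from about 0.3 µM to 50–65 µM, probably because culture produces undersized, delicate larvae. Use 0.3, 3, 10, 30, 60 and 100 µM. For ivermectin I only suspect a shift, so measure it with cultured larvae alongside, extending to 300–1,000 times its cultured IC50 if it dissolves. Check both drugs for precipitation, and match your solvent controls.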